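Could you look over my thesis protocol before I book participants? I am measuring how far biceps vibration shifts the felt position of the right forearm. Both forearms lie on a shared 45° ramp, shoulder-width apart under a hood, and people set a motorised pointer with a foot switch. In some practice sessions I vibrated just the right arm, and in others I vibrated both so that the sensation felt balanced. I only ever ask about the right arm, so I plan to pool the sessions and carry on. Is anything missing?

Keep those sessions separate. Your ramp holds the forearms parallel, and there the left vibrator is likely to cut the right arm's illusion by 2–3°, so an illusion of 12° would read as 9–10°. The brain probably draws on the difference between the arms whichever one you ask about. If you simply want to minimise that influence, give the left forearm its own support, turned about 90° outward and still raised 45°.

For the thesis, I would measure the influence as follows.

1. Use both left-arm positions, each with the left vibrator on and off. Always vibrate the right, and randomise three or more repeats per combination.

2. Before each trial, have people tense both arms' elbow flexors at the test angle for three seconds at 30–50% effort, so that their spindles share the same history. Get a resting setting, deliver 70–80 Hz at about 1 mm for 30 seconds, and get another with vibration still on.

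3. Wait for resting settings to recover before continuing. Most of the illusion may still be there 30 seconds after you switch off.

4. Subtract the vibrated angle above horizontal from the resting one. Then find each person's right-only minus both-arm illusion in each position. Test whether this is bigger on the shared ramp through the repeated-measures posture-by-vibration interaction. Pilot those paired differences, and book enough people to detect 2°.

5. Ask for judgements of the vibrated left arm in both positions too. If each gives around 10°, turning it probably hasn't weakened its stimulation.

6. Finally, vibrate both arms on the ramp, get a setting, and either stop or maintain left vibration for 30 seconds before asking again. Look for about 3° more extension when you stop. Maintaining it shows you what drift alone does.

Trust your pilot over my figures, which have only slim support, from young men. It isn't known how nearly parallel the arms must be, and I wouldn't apply these sizes to short bursts, other muscles, or arms that move or can be seen.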